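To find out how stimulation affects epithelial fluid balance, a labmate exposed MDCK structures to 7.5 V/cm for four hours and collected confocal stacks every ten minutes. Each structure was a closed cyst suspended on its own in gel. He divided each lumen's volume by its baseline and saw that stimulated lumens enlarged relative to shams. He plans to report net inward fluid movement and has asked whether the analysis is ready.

These cysts sit separately in gel, with no monolayer attached. Volume becomes misleading in domes, where the surrounding sheet migrates in the field and probably breaches the rim, letting a filling lumen drain. That situation calls for stalling migration with a PI3K inhibitor before reading the direction of transport. Here there is neither a surrounding sheet nor a rim, so the drug would only add a variable. His baseline normalization and sham comparison are appropriate, and he can report net inward fluid movement as planned.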